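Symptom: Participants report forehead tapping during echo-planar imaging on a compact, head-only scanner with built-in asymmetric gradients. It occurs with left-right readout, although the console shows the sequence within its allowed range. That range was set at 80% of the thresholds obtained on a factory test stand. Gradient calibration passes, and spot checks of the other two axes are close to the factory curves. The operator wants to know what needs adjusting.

Reduce the left-right drive and remeasure that axis's stimulation threshold inside the scanner. It rises especially steeply with age and footward displacement, so older factory volunteers or shallow positioning can consume a 20% margin while the other axes look acceptable.

1. Recruit 20–30 people spanning the ages you scan, including young adults.
2. Use the actual RF coil at the deepest working position, and image the glabella's offset from isocenter.
3. Find first sensation and its location at several rise times. Repeat 2 and 4 cm farther out.
4. Fit sensation by logistic regression on amplitude, rise time, age, offset, and the interactions of age and offset with rise time. Retain nonresponders.
5. Solve for 50% probability at the youngest intended age and deepest position, and set the limit below it.

Withdrawing the head may buy around 20 mT/m per centimeter, but that figure comes from a single coil, so use your own slope from step 3. Beyond about 2 cm, distortion and lost resolution become limiting.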